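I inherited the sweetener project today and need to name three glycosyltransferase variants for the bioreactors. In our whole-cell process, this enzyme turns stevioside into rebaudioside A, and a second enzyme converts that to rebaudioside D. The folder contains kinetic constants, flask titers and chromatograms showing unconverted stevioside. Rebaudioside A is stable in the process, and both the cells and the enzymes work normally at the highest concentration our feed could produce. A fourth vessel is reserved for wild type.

Is there any reason not to choose for speed? I would reserve a vessel for a slow variant if the enzyme made something reactive, such as an aldehyde, which could build up at reactor flux and damage the culture. Our intermediate is stable and harmless, so I can take the leftover stevioside at face value. I'll discard the flask failures, calculate v = kcat × S/(Km + S) over plausible stevioside concentrations S, and cross-check with kcat/Km. The fastest three will run against wild type, and I'll replicate the winner.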